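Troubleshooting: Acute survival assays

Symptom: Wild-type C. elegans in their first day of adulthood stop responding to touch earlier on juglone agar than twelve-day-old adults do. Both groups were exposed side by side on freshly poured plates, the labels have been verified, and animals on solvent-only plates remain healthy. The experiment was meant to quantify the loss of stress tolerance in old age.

Likely cause: The ranking may be real. Tolerance can climb until roughly day 3 and then fall, which two endpoints conceal. Higher uptake in the youngest adults is an untested possibility, and defenses may also strengthen early.

Remedy: Repeat with staggered cohorts aged 1, 3, 5, 8 and 12 days, noting hours since the final molt. Calculate decline from the observed maximum. Challenge siblings with heat and chronic paraquat, and call the reversal assay-specific if only juglone shows it. This pattern varies between laboratories, so confirm yours before explaining it.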